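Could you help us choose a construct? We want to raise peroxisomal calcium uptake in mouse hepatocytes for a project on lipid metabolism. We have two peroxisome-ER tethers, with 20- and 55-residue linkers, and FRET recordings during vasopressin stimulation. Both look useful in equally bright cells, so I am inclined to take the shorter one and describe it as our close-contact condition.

Before choosing, compare both tethers and a non-bridging control with ACBD5 intact and knocked down. This native tether can conceal differences that emerge when a construct must rescue uptake. Test the construct-by-knockdown interaction across independent transfections.

Equal brightness does not isolate spacing, since linkers can alter targeting and move peroxisomes. Match cells on tether signal at peroxisomes, and check that differences hold at similar distances from the nucleus. Save the label "close-contact" until electron microscopy supports it. Start with a pilot, as the limited evidence may not transfer to hepatocytes.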